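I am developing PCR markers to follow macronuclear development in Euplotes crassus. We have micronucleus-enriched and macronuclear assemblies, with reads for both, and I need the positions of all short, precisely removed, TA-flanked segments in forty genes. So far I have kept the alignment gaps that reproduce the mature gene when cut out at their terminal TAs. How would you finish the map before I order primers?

With forty genes, you can inspect every gap you dropped. Some could hide two IESs around a retained stretch too short to align. Cutting at the terminal TAs destroys that stretch, making two real elements look like one bad call.

1. Add to your dropped gaps any uncalled positions where micronuclear read alignments repeatedly end, reassembling these locally.
2. Look in the mature gene for two TAs separated by as little as one base, up to your aligner's resolution. Divide the germline segment where that same arrangement occurs internally.
3. Keep the division if it yields two TA-bounded pieces whose removal rebuilds the gene exactly and whose lengths, with one TA apiece, equal the net gap. Take the minimum size from your confident Euplotes calls.
4. Check reads across the retained stretch and both outer boundaries, and avoid ambiguous loci as markers.

This reasoning comes from Paramecium, and I cannot say how often it applies in Euplotes, so sequence candidate loci from a second DNA extraction. Do not extend it to imprecisely eliminated DNA.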